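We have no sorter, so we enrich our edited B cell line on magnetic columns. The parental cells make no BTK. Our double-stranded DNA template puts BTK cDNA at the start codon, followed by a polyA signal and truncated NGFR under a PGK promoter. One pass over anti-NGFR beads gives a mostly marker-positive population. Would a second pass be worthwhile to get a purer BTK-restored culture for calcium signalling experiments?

Find out whether the captured cells contain BTK before running another column. Beads select for NGFR, which PGK drives independently of your cDNA. A marker cassette just downstream can leave a promoterless cDNA essentially silent despite the polyA, possibly by interfering with the endogenous promoter. You could reach excellent purity and have no rescue.

Permeabilise a sample and stain for BTK, using parental cells for background and a BTK-normal line for expected brightness. Divide the corrected BTK-positive percentage by the NGFR-positive percentage. A result around one means further enrichment is useful. If it is much lower, amplify across the insertion junction from outside the homology arm. Plenty of properly inserted template with little BTK points to the construct.

The remedy is to drop PGK and the first polyA, delete the BTK stop codon, and connect NGFR through P2A. Capture then depends on BTK translation, which you should confirm by restaining. This suits your B cells, but would fail in cells where BTK is switched off.

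The warning comes from limited experience with GFP at another locus, and separate cassettes do sometimes work.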